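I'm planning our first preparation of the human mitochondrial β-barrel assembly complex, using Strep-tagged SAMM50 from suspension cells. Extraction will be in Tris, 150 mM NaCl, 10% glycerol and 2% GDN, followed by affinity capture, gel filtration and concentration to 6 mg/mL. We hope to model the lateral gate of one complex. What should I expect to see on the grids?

The uncertain part is how a barrel with an accessible edge behaves when released into a gentle buffer. Conditions mild enough to preserve real subunit contacts can also preserve accidental ones, including those between molecules facing opposite ways.

In such buffers, the fungal version joins edge to edge into inverted dimers whose gates stand open. So I would suspect a mixture on your grids, with some particles twice the expected size, though I can't predict the proportion for the human protein. Those particles might refine well and tempt you to describe an open resting gate. Removing them could leave too few single copies for a good map.

Before booking the microscope, divide a batch of membranes. Give one half 200 mM arginine before adding detergent, recheck the pH, and maintain that concentration through washing and elution. Gel-filter both halves without arginine. For the fungal complex this enriches monomers without removing every dimer, probably by reducing nonspecific sticking.

Run the eluates and final concentrates on blue-native PAGE. If the benefit carries over, the treated half should show more of the faster, single-complex band. Confirm by SDS-PAGE that it has not simply lost subunits. If dimers persist, screen additives for protection against thermal unfolding and aggregation, then introduce the best at solubilization and judge them by another native gel.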